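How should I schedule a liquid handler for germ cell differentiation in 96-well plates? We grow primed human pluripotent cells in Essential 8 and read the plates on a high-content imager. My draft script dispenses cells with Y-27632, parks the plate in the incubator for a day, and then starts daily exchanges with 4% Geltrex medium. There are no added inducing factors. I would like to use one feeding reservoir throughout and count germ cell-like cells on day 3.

You need two feeding mixtures, because the first matrix addition belongs on seeding day and must contain ROCK inhibitor. Parking the plate for 24 hours steers it towards epiblast-like or amniotic cysts that lack germ cell-like cells. An early overlay lets amnion-like and germ cell-like cells develop together, and dispensing more cells cannot substitute for it.

Program the run as follows.

1. Dispense 35,000 cells/cm² in Essential 8 with 10 µM Y-27632 into wells precoated with 1% Geltrex.
2. After 2.5 hours, slowly exchange into Essential 8 with 4% (v/v) Geltrex and 10 µM Y-27632. Prepare this mixture cold.
3. At 24 hours from dispensing, switch to the same mixture without inhibitor, and repeat that feed daily.

Give each plate its own timer so that none queues overnight. Have the imager report TFAP2C/SOX17/NANOG triple-positive nuclei as a fraction of all nuclei, expecting a few percent on day 3.

The window has not been finely mapped. When you change line or matrix lot, pilot additions at roughly 2, 12 and 24 hours and let those counts decide.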